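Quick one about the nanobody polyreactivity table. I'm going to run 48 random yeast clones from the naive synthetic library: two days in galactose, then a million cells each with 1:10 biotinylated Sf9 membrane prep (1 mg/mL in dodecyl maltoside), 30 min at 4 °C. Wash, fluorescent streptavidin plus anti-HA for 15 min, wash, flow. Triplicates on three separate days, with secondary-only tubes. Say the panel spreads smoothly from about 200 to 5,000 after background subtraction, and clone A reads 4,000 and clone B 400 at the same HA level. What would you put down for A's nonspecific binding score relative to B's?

With HA matched and background subtracted, you can compare the signals directly. Could A be recognizing one abundant Sf9 component specifically? That would take a chance binder among just 48 clones never selected on this prep, and specific binders are rare in a naive library. The smooth spread also fits graded stickiness, with A sitting inside the distribution, so I wouldn't discount its reading. Dividing 4,000 by 400 gives 10, and your repeats across days will supply the error bar, mostly set by B's weaker signal. I'd put A down at about ten times B's nonspecific binding score in this assay.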